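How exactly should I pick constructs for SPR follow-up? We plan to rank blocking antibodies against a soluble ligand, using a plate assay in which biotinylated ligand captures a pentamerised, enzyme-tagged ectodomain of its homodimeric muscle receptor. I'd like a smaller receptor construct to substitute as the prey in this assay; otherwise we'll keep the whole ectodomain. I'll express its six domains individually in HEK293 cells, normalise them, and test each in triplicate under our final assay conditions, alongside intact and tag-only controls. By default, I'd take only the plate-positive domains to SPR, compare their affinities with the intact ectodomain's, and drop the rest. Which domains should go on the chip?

Let's begin with what the smaller construct has to do: work as prey in this particular plate assay. We are testing each domain in that format under the final conditions, so the screen directly measures the property we need.

Could we miss a real binding domain? Certainly. The site might span two domains or both halves of the receptor dimer, and an isolated domain might misfold. The pentamerisation tag, besides adding avidity, imposes a geometry that could prevent native pairing, while the enzyme could mask a small domain's binding face. SPR might detect binding in some of these cases, but the construct would still fail as our prey. Rescuing it would matter if we were mapping the binding site, whereas here we can simply keep the whole ectodomain. The intact control also tells us whether a set of negatives reflects a failed assay.

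Could a positive mislead us? The tags might stick to the ligand or plate, but our tag-only control covers that. Biotinylation might obscure part of the ligand, but it is the same ligand we will use to rank antibodies, and intact receptor binding shows that it remains usable. Normalising by enzyme activity could count cleaved tag as prey, though that would weaken the signal, and an unstable construct is a poor substitute anyway.

Pentamerisation can also make a weak, partial binding site look as good as the whole receptor, which could change how easily antibodies block it. That is the reason for our planned SPR comparison. As usual, we would immobilise the receptor constructs and flow the ligand, or use monomeric versions, so that pentamer avidity isn't read as affinity. If the ligand is itself multivalent, we compare apparent affinities at matched, low surface densities.

We run little risk of discarding a usable replacement by following the default. We put only the plate-positive domains on the chip alongside the intact ectodomain and drop the rest, keeping the whole ectodomain if none binds comparably.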